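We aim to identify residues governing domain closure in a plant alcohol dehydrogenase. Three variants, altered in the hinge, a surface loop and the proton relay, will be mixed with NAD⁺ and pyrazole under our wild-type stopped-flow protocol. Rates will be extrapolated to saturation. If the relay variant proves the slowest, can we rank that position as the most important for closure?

Colleague's review: The ranking assumes that the detection chemistry works equally well in every variant. Where a perturbation handicaps the assay itself, that loss gets charged to the process being assayed. An inhibitor of nuclear import, for instance, can deplete a tagged protein overall, possibly by hindering its expression, so that the loss from the nucleus exaggerates the block.

Your vulnerable step is deprotonation of bound pyrazole. The relay variant might come last because it is trapped slowly, distracting you from a real hinge defect. I can only suspect this in the plant enzyme, but it needs excluding.

Extrapolation won't do that, since a first-order step following binding persists at infinite trap. Measure closure-sensitive protein fluorescence with trifluoroethanol, initially 4–30 mM, and with caprate, alongside pyrazole. For each, compare the limiting rate with wild type. Closure constants cannot depend on a ligand that binds afterwards, so a real defect should persist across traps, whereas a large loss with pyrazole alone points to its chemistry. Rank the variants using global fits from the fastest trap.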